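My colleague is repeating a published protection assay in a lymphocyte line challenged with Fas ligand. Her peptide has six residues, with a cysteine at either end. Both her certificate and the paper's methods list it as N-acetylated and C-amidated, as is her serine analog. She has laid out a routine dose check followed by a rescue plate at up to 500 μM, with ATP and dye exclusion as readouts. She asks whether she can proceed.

Most people would follow the published protocol with a dose check, and that is right here. Borrowing a result becomes risky when a paper used a capped peptide and the purchased version has terminal cysteines with free ends. On limited evidence, that change can replace protection with severe damage. Her peptide has both caps and matches the published material, so she can use it as planned.

She should begin with her titration of peptide alone, covering about 10 to 600 μM in the medium, cell density and incubation time of the rescue assay. Percent viability is 100 × (treated − blank)/(untreated − blank). Any dose that leaves around 90% or more is suitable for the next plate.

Before use, she should incubate the peptide with dithiothreitol at 37°C for 30 minutes. This deserves the most care, because unreduced peptide protects considerably less well. Each disulfide needs at least one molecule of dithiothreitol. Ellman's reagent will show whether the thiols are free, once she accounts for the signal from the reductant itself. Every control should receive the same residual reductant.

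The rescue plate needs blanks, untreated cells, ligand alone, peptide alone, ligand with peptide, and ligand with the serine analog. Peptide and ligand should go in together. If the cysteine peptide protects and the analog does not, the result supports a role for the thiols.

She should then compare her two readouts. Preserved ATP together with intact membranes supports protection, whereas dye exclusion with falling ATP suggests that the cells are only dying later. The effective dose may differ in her line, so it is sensible to include several tolerated concentrations.

Her material and design fit the question, and she can start without ordering anything else.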